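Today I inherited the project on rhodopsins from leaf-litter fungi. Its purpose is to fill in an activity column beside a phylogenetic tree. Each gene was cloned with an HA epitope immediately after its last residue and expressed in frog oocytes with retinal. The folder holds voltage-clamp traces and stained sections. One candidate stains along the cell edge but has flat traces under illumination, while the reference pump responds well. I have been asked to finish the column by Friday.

That HA epitope sits directly on the C terminus. Even so small a tag can silence a functional rhodopsin, and staining tells me only where the protein is. For Friday, my entry has to be "undetermined".

I need two more clones. One will end at the native C terminus. Since that version might reach the surface poorly, the other will contain rat gastric H+/K+-ATPase β-subunit residues 1–105, the first ten Coccomyxa rhodopsin residues, my candidate minus any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal, in that order.

I'll compare both with the HA clone and reference pump in one oocyte batch, using about 30 ng of cRNA. After two to three days at 16°C in 1 µM all-trans-retinal, I'll record light responses from −120 to +30 mV.

This design rests on essentially one algal protein, so my comparison must show whether it helps here. Current after deleting HA alone would implicate the tag. Silence throughout would send me to an independent assay with untagged protein.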